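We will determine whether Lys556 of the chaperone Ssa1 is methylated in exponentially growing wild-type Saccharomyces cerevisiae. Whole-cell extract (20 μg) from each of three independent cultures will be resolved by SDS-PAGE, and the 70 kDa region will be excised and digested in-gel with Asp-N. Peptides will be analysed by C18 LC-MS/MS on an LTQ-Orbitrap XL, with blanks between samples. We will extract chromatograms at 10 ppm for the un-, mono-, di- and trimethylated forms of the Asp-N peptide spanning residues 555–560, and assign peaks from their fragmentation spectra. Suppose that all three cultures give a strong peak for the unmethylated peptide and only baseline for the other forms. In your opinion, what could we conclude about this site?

My first question is whether any step could remove a methylated peptide while sparing the unmethylated one. Lysine methyl groups survive boiling in SDS, reduction, alkylation and acid, and denaturing the extract stops any demethylase. Methanol and acid in a gel stain can esterify acidic residues, but that would add apparent methylation, which we don't see. Trypsin would bias the comparison because methylation hinders its cleavage at lysine. Asp-N cuts before aspartate, so a nearby methyl group might alter its rate but is unlikely to block it.

Next I think about the gel pieces, tubes and C18 column. A six-residue peptide could wash out during loading, but the strong unmethylated peak shows that this one is recovered and retained. Methylation preserves the positive charge and changes retention and ionisation only slightly. Hiding a substantial methylated population would take selective losses of tenfold or more, which I find implausible.

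The gel slice also contains Ssa2, whose near-identical sequence probably yields the same peptide. That would complicate assigning a positive signal. Here it only dilutes the sensitivity a few-fold, since Ssa1 is itself abundant and heavy methylation of it would still show.

I would conclude that Lys556 of Ssa1 is unmethylated, within the detection limit, in exponentially growing wild-type cells. I would estimate that limit from the baseline relative to the unmethylated peak, allowing for Ssa2. Trace methylation, or methylation under other growth conditions, remains possible.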